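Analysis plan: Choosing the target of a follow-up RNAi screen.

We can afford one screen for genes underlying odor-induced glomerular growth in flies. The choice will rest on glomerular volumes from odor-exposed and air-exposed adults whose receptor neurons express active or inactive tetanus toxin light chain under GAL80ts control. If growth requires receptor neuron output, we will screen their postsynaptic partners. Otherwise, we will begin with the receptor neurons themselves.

Toxin-damaged axons could hide growth and send us screening the wrong cells, and inactive controls cannot separate damage from silencing. We will therefore avoid long 30°C induction in young, susceptible adults. Flies will first age about eight days at 17°C, then receive odor or air during four days at 27.5°C, keeping toxin expression low.

Because these settings have narrow support, we will choose the screen only after blind inspection shows intact axons and projection neuron imaging confirms the block. The precaution concerns the toxin, so the RNAi screen can use 30°C.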